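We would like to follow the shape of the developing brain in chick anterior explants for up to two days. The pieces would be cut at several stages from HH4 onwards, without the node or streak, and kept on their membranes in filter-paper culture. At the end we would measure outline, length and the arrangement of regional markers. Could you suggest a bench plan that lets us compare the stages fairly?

Build the plan around the slot that dissection leaves in the midline. With that slot open and the tissue loosely confined, HH4-HH5 explants often develop OTX2 behind KROX20 within a day. Only some form the backward protrusions involved, and later cuts do so more often, so an apparent stage difference in brain shape could come from your preparation. At HH4, the reversal arises when the separated halves of the neural plate collide and fold into the gap.

Closing the slot and confining tightly preserves order for about a day at HH4. Your older explants and second day go beyond that assurance, but the steps cost so little that I would use them throughout.

1. Stage each embryo, then remove its node, streak and posterior part.

2. Sweep the two sides inward with an eyelash knife until they meet.

3. Surround the piece with small burns in the membrane, placed just outside its edge, using a soldering iron set to 250°C.

4. Verify that the seam is still shut, and record the starting head-to-tail direction.

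5. Give intact embryos at each stage an equally tight barrier, so you can recognise shape changes due to confinement.

6. Incubate, examining the midline at 24 hours and again at collection. Fix some explants at the first time point.

7. Stain for OTX2, KROX20 and CHORDIN. Treat CHORDIN-positive explants as a separate group, since they retain or have regenerated node-derived tissue. Expect about one in five at HH4.

8. Score order only when both regional markers are present. Around a third of HH4-HH5 explants lack KROX20, so dissect spares.

Should a closed explant come out reversed, make time-lapse recordings of more from that stage and look for reopening before attributing it to patterning. Record how many stay healed in each group, and base the stage comparison on those whose midlines hold until collection.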